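One constituent of a sample can prevent another from registering, so collecting more material may yield less signal.

I've been reading about this in seawater analysis. Two cartridges capture largely different surfactants, and combining their extracts seems economical. However, the negatively charged molecules then hide the positively charged ones from the measuring dye, probably by binding to them. What I take away is that a separation can be necessary for detection itself.

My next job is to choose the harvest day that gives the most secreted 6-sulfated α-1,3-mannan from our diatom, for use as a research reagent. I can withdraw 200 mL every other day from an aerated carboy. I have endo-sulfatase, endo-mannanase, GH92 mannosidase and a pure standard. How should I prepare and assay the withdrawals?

I'll be measuring one ingredient of a changing mixture, and its neighbours could mute the response by varying amounts. Simply concentrating everything would resemble pooling those extracts. Other secreted glycans may interfere, though here probably with the enzymes, and I could pass over the richest day.

Digestion of merely desalted exudate can fail altogether, so its zeros would settle nothing. Unlike the surfactant chemists, I have no existing separation to preserve and must add one. I'll use anion exchange, with a 1.35 M NaCl wash and 2.5 M elution, then desalt and digest. I'll read reducing sugars, because without an exo-acting sulfatase the product stays mostly mannose-6-sulfate. After subtracting undigested controls, I'll calibrate against digested standard and divide by measured column recovery and culture volume.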